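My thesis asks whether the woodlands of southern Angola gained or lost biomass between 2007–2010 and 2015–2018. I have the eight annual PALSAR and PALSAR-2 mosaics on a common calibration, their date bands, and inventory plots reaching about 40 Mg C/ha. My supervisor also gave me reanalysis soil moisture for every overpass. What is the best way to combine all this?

Annual mosaics carry offsets between satellite paths that may be only loosely tied to soil moisture, probably partly because the provider has already altered the brightness. Your reanalysis correction could thus leave stripes larger than the regional trend. Use the change data to decide which years to trust in each place.

Make 16 one-hectare maps, one per early–late pair, of 100 × (late − early) / (early × years elapsed), using linear power. Take a window 240 km across track and 90 km along, and segment each map by the days separating acquisitions. For each segment, record both outer quartiles and the proportion of pixels above 10 Mg C/ha whose change exceeds the all-pair median. Any value beyond that window's 10th–90th percentiles earns a flag. Advance by a third of a window, repeat, and remove areas from a pair when most windows flag them.

Now weight each year's backscatter and date by its remaining pairs. Convert the two composites to biomass and divide their difference by the local interval.

These settings come from one region, so try others, checking that path edges fade while clearings persist.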